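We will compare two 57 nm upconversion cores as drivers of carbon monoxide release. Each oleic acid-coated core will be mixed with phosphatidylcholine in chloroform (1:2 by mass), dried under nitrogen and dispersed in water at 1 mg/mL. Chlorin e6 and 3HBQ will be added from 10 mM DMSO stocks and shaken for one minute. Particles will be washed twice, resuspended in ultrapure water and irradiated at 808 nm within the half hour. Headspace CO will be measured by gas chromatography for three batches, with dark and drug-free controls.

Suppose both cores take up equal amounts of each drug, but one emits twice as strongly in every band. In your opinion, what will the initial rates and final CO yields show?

Your cores set how quickly excitation arrives, while the loaded 3HBQ sets how much CO is available, at most one molecule per donor. Upconverted light is too weak to saturate the dyes, so doubling every band should roughly double their excitation. Even if chlorin e6 contributes through singlet oxygen, that route adds to direct photolysis rather than multiplying it.

I considered whether the suspension could change before you measure it. Neither drug is covalently attached, DMSO can loosen lipid layers, and ultrapure water can slowly dissolve fluoride cores. However, two washes remove most DMSO and loose drug, and you irradiate within half an hour. Losses would need to be large or unequal to upset the comparison, which is unlikely over that interval with matching sizes, coatings and loadings.

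Oxygen consumption is another possibility, because release requires oxygen and chlorin e6 can also oxidise unsaturated phosphatidylcholine. Air-saturated water holds roughly 0.25 mM oxygen, and each millilitre of air headspace supplies about 9 μmol more, comfortably above the likely donor load. Lipid oxidation and dye bleaching may waste some excitation, but should do so similarly per photon for both cores.

I would expect the brighter core to give about twice the initial CO rate and reach essentially the same final yield in about half the time, with little CO in either control. Keep air in the headspace, sample early with good mixing, and follow both curves to their plateaus. Stopping earlier would make the brighter core's speed look like greater capacity.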